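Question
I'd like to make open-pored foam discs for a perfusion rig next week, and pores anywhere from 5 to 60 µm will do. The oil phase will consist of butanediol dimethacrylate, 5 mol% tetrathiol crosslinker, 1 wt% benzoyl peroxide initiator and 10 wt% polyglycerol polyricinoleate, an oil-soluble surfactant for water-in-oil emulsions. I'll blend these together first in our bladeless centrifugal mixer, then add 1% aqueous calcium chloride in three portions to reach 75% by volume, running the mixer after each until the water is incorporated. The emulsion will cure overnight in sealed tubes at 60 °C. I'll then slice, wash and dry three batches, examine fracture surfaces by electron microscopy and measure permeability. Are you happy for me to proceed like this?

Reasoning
Let's see whether the usual emulsion templating logic carries over, since it grew up around styrene and divinylbenzene, stirred with a paddle. It needs an oil that stays separate from water, droplets that survive until gelation, and films that open between them.

Your monomer is more polar than styrene, so I first wonder about coalescence or ripening at 60 °C. But butanediol dimethacrylate is still poorly soluble in water, polyglycerol polyricinoleate is a strong stabilizer at that loading, and the calcium chloride suppresses ripening. A centrifugal mixer can disperse water into this sort of oil when it is added in portions. Mixing only until incorporation won't fix the droplet size precisely, but you have a twelvefold window to land in.

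Closed pores would be the failure that really hurts a perfusion disc. At 75% water you are only just past the packing limit for equal spheres, and a good surfactant can leave sturdy films. From what I know of these methacrylate foams, though, where polymerization starts matters a great deal. Water-soluble initiators tend to set a skin around each droplet, whereas initiation in the oil lets shrinkage tear windows in the thin films. Your benzoyl peroxide is in the oil, which is the favorable arrangement.

Then there's the thiol. Chain transfer could delay gelation, or reaction with peroxide could start the cure early in a warm mixer. At 5 mol%, however, methacrylate groups remain in roughly tenfold excess, and a four-armed thiol becomes part of the network. Brief mixing with no amine accelerator makes premature setting a small risk. Could the cure be too slow instead? Benzoyl peroxide decomposes slowly at 60 °C, but a dimethacrylate gels at low conversion, and you are allowing all night in sealed tubes that limit oxygen entry.

None of these gives me a reason to alter the recipe, and microscopy plus permeability across three batches tests exactly what you need. I think open pores in your range are likely, so yes, I'm happy for you to proceed.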